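Dear student,

In detergent at 4°C, a protein loosely attached to membrane rafts stays insoluble just as a firmly attached one does. You could call a mutant normal on that evidence. Warm the extraction to around 20°C, and the weak attachment can let go while the normal one holds.

Honeybees offer a similar puzzle. After learning a scent mixture, they may stick out their tongues equally for each ingredient, probably because concentrated odours evoke even poor memories. Diluting the odours reveals the favourite. In each case, generous conditions let the weak keep up with the strong.

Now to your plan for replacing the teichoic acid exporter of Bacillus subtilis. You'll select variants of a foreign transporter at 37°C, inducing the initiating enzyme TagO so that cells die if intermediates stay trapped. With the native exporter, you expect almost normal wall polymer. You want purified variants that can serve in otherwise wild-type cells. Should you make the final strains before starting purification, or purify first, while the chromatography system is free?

Your selection may be generous too. Induced TagO corresponds to the cold tube or concentrated scent, and a colony to the response that everyone gives. Among polysaccharide flippases, variants rescued under inducible initiation often fail under native control, possibly because they only just support survival. For your transporter this is a suspicion, but you could spend months purifying proteins that can't do the job. Nor does almost normal wall polymer settle it. A small gap measured with an efficient exporter doesn't measure the added strain on a feeble one.

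Make the strains first. Leave TagO under native control, provide an inducible native exporter elsewhere, and keep it on while placing each variant at the exporter's own locus, so that you don't select suppressors. Plate serial dilutions with and without inducer, beside native and unmutated foreign controls. An adequate variant should give similar counts on both. Then delete the inducible copy, and purify the variants that still support growth and polymer production.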